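An absorbent laid on a salmon is meant to pick up skin mucus and surrender it for analysis. But wipes lose one immune protein, gauze loses an antibody, and cotton loses both, probably by binding them.

Likewise, beads carrying a lead-catching DNA should retain only lead. In dilute buffer they hold several metals, whatever the DNA sequence, because the backbone and support bind too. Neither solid is the bystander its user imagines.

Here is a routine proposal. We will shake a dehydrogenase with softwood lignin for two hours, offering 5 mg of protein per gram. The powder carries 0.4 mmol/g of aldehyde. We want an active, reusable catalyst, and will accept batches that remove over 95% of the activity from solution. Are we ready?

Notice how much unmodified surface that dilute protein will meet. Weak attractions, repeated over a large area, can compete with any chemistry we install. Lignin takes up protein as the absorbents apparently do, and our acceptance test, like lead recovery, counts every kind of capture as success. We could pass a nearly dead batch.

So change the plan. Lightly functionalised lignin can bind over 99% of a dehydrogenase while preserving very little activity. Exposed hydrophobic backbone probably does more damage than additional covalent links would. Begin near 1.5 mmol/g instead. Include lignin reduced with borohydride before it meets the enzyme, to see how much binds without aldehydes. Finally, accept batches on the measured activity of the washed solid.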